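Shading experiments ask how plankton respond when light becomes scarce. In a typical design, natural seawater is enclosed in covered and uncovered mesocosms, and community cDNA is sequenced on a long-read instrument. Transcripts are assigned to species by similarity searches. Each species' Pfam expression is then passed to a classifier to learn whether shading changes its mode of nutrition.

Assign the transcripts separately against at least two reference databases, using identical settings, and classify each sufficiently complete profile. Choose references with different source transcriptomes where possible. Even a full-length transcript is left out when its species' reference lacks a match, so a single database can manufacture or conceal a treatment effect. Next, total each bin's expression by pathway and compare photosynthesis and carbon fixation with digestion and other catabolism. Accept a predicted response to shade only when it persists across databases and fits those totals. Only ingestion measurements can confirm feeding.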